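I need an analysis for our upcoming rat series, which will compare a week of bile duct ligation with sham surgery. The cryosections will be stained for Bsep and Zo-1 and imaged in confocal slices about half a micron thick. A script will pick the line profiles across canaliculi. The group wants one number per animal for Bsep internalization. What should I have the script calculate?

My instinct is to read the middle, but center ratios and inside/total separate these groups less well than junction signal over cytoplasm. My own hunch is that open lumen and microvilli stripped of Bsep look equally dim in so thin a slice.

I need the best 20–30 clean profiles per image, ranked on Zo-1 symmetry and valley depth. Hand-drawn lines would call for variance, but ours are automatic. Summing both sides, I will divide Bsep in 0.5 µm windows on the Zo-1 peaks by Bsep in the near (0.5 µm) plus deeper (1 µm) cytoplasmic windows.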